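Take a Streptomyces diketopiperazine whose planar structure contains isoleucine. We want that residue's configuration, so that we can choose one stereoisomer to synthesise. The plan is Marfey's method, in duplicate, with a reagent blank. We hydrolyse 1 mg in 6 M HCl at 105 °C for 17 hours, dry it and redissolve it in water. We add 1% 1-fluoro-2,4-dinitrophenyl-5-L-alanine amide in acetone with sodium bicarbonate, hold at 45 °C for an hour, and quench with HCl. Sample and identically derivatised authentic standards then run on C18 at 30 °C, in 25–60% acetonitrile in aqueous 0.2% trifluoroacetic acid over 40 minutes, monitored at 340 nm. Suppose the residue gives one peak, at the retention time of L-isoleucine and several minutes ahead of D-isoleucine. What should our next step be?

Isoleucine has two stereocentres, so your result has to distinguish four candidates: L (2S,3S), L-allo (2S,3R), D (2R,3R) and D-allo (2R,3S). Marfey's reagent separates alpha-carbon configurations well, which explains the gap of several minutes. It senses the beta carbon poorly, and on an ordinary C18 gradient like yours the L and L-allo derivatives usually coelute or nearly do, as do the two D forms. Pure L-allo-isoleucine could therefore give just the peak you describe, in both duplicates. Since Streptomyces metabolites can contain allo-isoleucine, biosynthetic likelihood is not enough to exclude it.

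Epimerisation during hydrolysis is a smaller concern. Diketopiperazines are somewhat prone to it, but it affects the alpha carbon and would give an additional peak in the other pair. Almost complete inversion to a single peak is implausible.

You have therefore established 2S, while C3 remains open, and I would hold off choosing the synthetic target. Run authentic L-isoleucine and L-allo-isoleucine under conditions that demonstrably separate them, such as Marfey's analysis on a C3 column with a shallow methanol gradient, or chiral GC or ligand-exchange HPLC of the hydrolysate with suitable preparation. Then co-inject your sample with each standard and synthesise the isomer that matches. If you cannot obtain that separation, make both 2S diastereomers and compare their NMR spectra and rotations with those of the natural product.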